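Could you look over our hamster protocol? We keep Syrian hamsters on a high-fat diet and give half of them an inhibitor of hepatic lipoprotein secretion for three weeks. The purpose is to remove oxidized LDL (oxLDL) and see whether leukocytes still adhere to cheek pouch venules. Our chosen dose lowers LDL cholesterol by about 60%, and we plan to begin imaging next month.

Before imaging, establish that this dose lowers oxLDL per mL of plasma. Exposure is approximately LDL concentration multiplied by oxidation per unit of LDL, each relative to vehicle. With LDL at 0.4, a 2.5-fold rise in oxidation would erase your depletion. Such cancellation can occur in briefly treated mice, but the evidence is thin and does not cover fat-fed hamsters or vascular outcomes. I suggest this pilot.

1. Bleed both groups into EDTA with antioxidants.
2. Assay equal plasma volumes for oxidized phospholipids, using antibody E06, and for apolipoprotein B (apoB), alongside native and oxidized LDL standards.
3. Require a drop in oxLDL per mL larger than assay error and control scatter can explain. This decides whether you proceed, whereas E06/apoB only describes oxidation per particle.
4. Isolate LDL by gel filtration, measure lipid hydroperoxides at equal protein, and check that the multiplication agrees.

If exposure has not dropped, add an intervention against oxidation, with its own controls, and measure again. If adhesion eventually falls, add back oxidized or verified native LDL at matched apoB. Only the oxidized preparation should restore it.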